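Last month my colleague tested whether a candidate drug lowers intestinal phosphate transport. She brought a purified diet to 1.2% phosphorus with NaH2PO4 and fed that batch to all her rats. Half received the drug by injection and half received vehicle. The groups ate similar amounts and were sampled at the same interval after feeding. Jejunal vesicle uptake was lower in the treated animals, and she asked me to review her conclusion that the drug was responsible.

The usual approach credits the difference to the treatment, which is flawed when treatment groups also differ in dietary acidity. That happens when only one group receives dihydrogen phosphate, and it calls for a pH-matched blend of monobasic and dibasic salts. Reports on whether acidity alters intestinal adaptation are mixed, so such comparisons need their own check.

Here, every rat ate the same batch in similar amounts, so dietary acid cannot explain the difference. She should compare drug with vehicle as planned, name the salt, and report lower uptake on that diet.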